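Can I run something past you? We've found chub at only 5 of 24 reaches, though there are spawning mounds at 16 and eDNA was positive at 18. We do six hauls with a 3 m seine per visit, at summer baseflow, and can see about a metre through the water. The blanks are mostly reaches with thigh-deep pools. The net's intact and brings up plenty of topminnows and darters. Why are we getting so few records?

Your seine is most likely missing the chub, and I'd switch to snorkeling. They probably dodge the net, as a 3 m seine in a thigh-deep pool leaves room to go around or under it. Topminnows and darters are much easier to catch, so they don't show that it works for chub. The mounds and eDNA suggest your blanks are mostly misses.

Even at a metre of visibility, snorkeling tends to find chub more often, since murkiness hurts seining too and pools give you depth to see them. You're near the lower limit, so measure visibility horizontally underwater and try three or four blank pools that have mounds, before anyone wades in. If that works, snorkel 100 to 200 m per reach in good daylight, moving upstream at about 2 m per minute, at least twice a season. You can also leave a camera on the bottom for 20 minutes.

If visibility drops below a metre or you need fish in hand, block both ends of the pool and use a 6 to 9 m bag seine, about 1.8 m deep with 6 mm mesh. Pull downstream briskly, keep the lead line on the bottom, and land it on a shallow bar. Dusk helps. If they're tucked under roots or banks, backpack electrofishing along that cover is better, with baited overnight traps as a fallback for smaller fish.

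If those pools still come up empty, the fish may have moved since spawning, as mounds outlast their builders' stay and eDNA drifts downstream. Revisit in late spring while nests are active. Meanwhile, report the blanks as not detected by seine, and use any new method at all 24 reaches.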